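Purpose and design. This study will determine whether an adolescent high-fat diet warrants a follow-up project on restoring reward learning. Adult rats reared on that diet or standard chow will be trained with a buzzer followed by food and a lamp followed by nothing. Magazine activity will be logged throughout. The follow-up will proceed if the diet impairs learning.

Analysis and decision rule. We will compare buzzer with lamp on entries, percent time and latency, reporting all three for each rat and diet. Rats differ in which measure reveals their discrimination, so using only one could send us off to restore learning that is already intact.

Each rat's first principal component, calculated from its z-scored trials with latency reversed, will be secondary. Its ability to distinguish poor learning from a different manner of responding remains unknown. Whether a diet difference remains or disappears in that score, we will launch the follow-up only if an independent learning test also shows impairment.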